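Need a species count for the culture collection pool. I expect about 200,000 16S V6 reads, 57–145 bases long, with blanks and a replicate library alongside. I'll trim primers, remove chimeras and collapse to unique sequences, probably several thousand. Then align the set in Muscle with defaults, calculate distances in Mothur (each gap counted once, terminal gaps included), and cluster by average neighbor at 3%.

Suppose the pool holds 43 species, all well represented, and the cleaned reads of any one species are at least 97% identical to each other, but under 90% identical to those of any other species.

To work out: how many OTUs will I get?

Let's start with the distances we have been given. Within a species they are at most 3%, and between species they exceed 10%. If Mothur sees those distances, average neighbor gives 43 clusters, apart from rounding at the boundary. Residual sequencing error is already covered by that assumption.

But Mothur sees distances read off the Muscle alignment. We are asking one alignment to accommodate several thousand hypervariable sequences, 57 to 145 bases long, with little real positional homology between distant species. Muscle's guide tree should group close relatives initially, which helps. However, its default refinement optimizes a score over the whole set, so nearly identical reads can end up with their bases and gaps placed differently in a very gappy alignment.

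How much misplacement can we afford? In a 60-base read, two differences already make 3.3%. One displaced block can create two gaps or several mismatches, even with each gap counted once, and counting terminal gaps penalizes ragged ends too. Average neighbor absorbs an occasional bad pair, but a read or subgroup misaligned against its relatives stays separate. With roughly a hundred variants per species, we have many opportunities for that. Merging species across a 10% gap is very unlikely.

So we should expect well over 43 OTUs, plausibly a hundred to several hundred as a rough estimate, although the exact number requires running it. The replicate will share the artifact. If we instead calculate distances from pairwise Needleman–Wunsch alignments and then cluster by average neighbor, we should recover 43 or very nearly that.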